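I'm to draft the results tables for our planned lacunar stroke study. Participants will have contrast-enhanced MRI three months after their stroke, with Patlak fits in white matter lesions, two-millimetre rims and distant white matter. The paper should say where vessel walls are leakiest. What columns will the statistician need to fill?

We'll be comparing flow across boundaries whose sizes we don't know. More boundary passes more material even when every patch of it behaves identically.

Our slope is approximately permeability times vessel surface, so a well-vascularised rim could look damaged. The intercept, plasma volume (vp), offers a tempting fix, but a wide vessel holds more plasma for its wall area than a narrow one. If lesions have fewer, wider vessels, adjusting could make damaged walls look normal.

A single slope column won't do, then. Each region gets slope and vp, and I'll check the direction of lesion and rim differences, because published findings conflict. Each contrast gets two estimates with confidence intervals, from repeated-measures models with and without vp, plus the vp effect. I'll head the unadjusted column "leakage per tissue volume", and footnote the other: "Plasma volume is not surface area, and loss of a difference after adjustment does not exclude higher permeability."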